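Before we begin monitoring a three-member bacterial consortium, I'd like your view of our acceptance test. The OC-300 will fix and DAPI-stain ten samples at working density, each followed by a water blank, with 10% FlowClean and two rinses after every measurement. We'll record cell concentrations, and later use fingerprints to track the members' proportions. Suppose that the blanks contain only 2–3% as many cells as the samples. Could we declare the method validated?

Your test asks what the wash takes away, but not what it adds. Wherever a destructive cleaner precedes a sample through shared equipment, a little may remain and alter that sample. Counts in a blank can't reveal this, because they say nothing about the condition of the specimen.

At 10%, FlowClean can give just the carryover you describe and still distort DAPI fingerprints, probably because droplets containing protease and detergent reach the staining incubation. You could pass your test, then see cells displaced between gates and conclude that the consortium's composition had changed. So you would have validated cell removal only.

Make the wash 1% instead, with 5 mL of FlowClean and 495 mL of ultrapure water, and keep the two rinses. The blanks should stay at about 1–4%. Don't try to push them lower with neat cleaner, which performs much like water. Then add the missing half of the test, by comparing DAPI versus forward-scatter plots of one freshly split sample of the live consortium after the 1% wash, after water alone and after preparation by hand. Sign off when those agree within replicate variation.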